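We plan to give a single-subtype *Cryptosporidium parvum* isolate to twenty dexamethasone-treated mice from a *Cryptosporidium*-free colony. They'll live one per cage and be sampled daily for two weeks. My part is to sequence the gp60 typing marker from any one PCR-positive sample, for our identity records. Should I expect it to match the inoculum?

Keeping hosts apart can alter an infection, so it's worth asking whether your readout depends on anything that would change. In immunosuppressed mice, single housing can reduce *C. parvum* shedding considerably, for reasons still unknown. Perhaps only eleven or twelve of your twenty will shed detectably, with lower counts than in groups of four. That matters when the answer depends on how many animals shed, or how much.

Yours depends only on which parasite is present. Sparse oocysts carry the same marker as abundant ones, only one subtype is going in, and one positive among all those samples is sufficient.

Expect a match. Leave the caging alone and sequence with your usual controls.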